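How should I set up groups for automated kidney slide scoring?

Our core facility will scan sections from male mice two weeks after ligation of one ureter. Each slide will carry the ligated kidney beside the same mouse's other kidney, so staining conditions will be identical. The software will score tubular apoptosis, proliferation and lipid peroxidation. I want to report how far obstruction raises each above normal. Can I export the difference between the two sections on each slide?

The section you are treating as normal comes from a mouse with an obstructed ureter. At two weeks, that contralateral kidney has more tubular apoptosis, proliferation and lipid peroxidation than a sham kidney. All three of your baselines are raised.

Sharing a slide helps with staining variation, but your export would still equal (ligated − sham) − (contralateral − sham). It would understate the increases, and similar scores could conceal injury on both sides.

Add sham-operated mice collected at the same interval after surgery, ideally taking the matching side. Stain and scan their sections with the rest, and define three groups in the software: sham, contralateral and ligated. Keep the mouse identifiers so that the analysis can account for pairing.

For each marker, estimate how far each kidney differs from sham, with a confidence interval. The neighboring section could serve as a substitute only if its interval ruled out a meaningful change, which you should not expect for these markers. Export the individual section scores and report ligated minus sham.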